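Why would real partners fail a binding test? I've been reading about a membrane protein that captures a partner from an adjacent cell only when its own cell also makes that partner. Mix cells that each express just one of them, and co-precipitation comes out reliably negative.

Then there are yeast two-hybrid constructs shorn of their membrane anchors to help them reach the nucleus. They can lose interactions that the whole proteins show, perhaps because the anchor region provides contacts or orientation. Both designs discard something that looks incidental but that the interaction may need.

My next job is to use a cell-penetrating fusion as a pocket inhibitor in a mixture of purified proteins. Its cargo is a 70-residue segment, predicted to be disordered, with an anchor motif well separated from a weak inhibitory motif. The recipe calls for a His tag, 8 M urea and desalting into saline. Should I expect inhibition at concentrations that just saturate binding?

What looks incidental in my case is the segment's shape. Local structure probably helps such motifs engage simultaneously, and urea could remove it for good. I might get a fully bound partner with a mostly empty pocket, and dismiss a good inhibitor. Chaperones might repair the fusion inside cells, but my mixture has none.

The evidence is thin, but a prediction of disorder doesn't license denaturing this fragment. I'll lyse cold with lysozyme and keep it native through storage, alongside a control lacking the weak motif. Since the anchor can disguise the damage, I'll measure pocket occupancy by competition fluorescence polarization. I want a competition constant near the overall dissociation constant, and clearly weaker binding from the deletion control.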